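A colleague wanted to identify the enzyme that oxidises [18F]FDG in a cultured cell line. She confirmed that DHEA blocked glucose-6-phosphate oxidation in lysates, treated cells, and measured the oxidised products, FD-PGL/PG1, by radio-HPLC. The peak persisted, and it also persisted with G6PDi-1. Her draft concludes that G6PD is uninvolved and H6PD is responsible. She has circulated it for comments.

The assignment does not follow from these data. Both drugs can increase FD-PGL/PG1 and tracer uptake in cells where depleting G6PD removes most of the peak and depleting H6PD does little. Their agreement offers no protection, since both may point away from the genetic result.

The essential revision is to knock down G6PD and H6PD in separate cultures alongside a non-targeting control. She should immunoblot both proteins to choose the labelling time, probably around 72 hours, and then label for an hour in 1 g/L glucose. Dividing the combined lactone and acid area by the sum of all peak areas gives the fraction, and multiplying by uptake per cell estimates the amount. The draft should name an enzyme only if its knockdown lowers the peak.

Her lysate control also needs repeating with FDG-6-phosphate, with and without each drug, because an inhibitor's effect may depend on the substrate.

Support for this behaviour is limited, and findings differ between laboratories. H6PD could still matter in her line, but she has to test that directly.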